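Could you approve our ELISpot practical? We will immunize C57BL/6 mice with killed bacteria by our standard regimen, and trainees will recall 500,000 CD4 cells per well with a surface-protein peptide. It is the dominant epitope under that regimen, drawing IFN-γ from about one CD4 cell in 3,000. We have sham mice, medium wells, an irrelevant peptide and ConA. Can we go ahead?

Whenever a whole microbe goes into the animal and a lone peptide into the well, I ask how many cells that peptide can claim. Responses to complex antigens are probably parcelled out among many epitopes, and a minor one may yield too few spots to notice. Screens of untested predictions can lose worthwhile candidates like this.

That requires the responders to be scarce, however, and yours are known to be plentiful after this very immunization. One in 3,000 comes to roughly 170 spots per well, which is easy to count. Go ahead as written, have the trainees subtract the medium wells, and compare immunized with sham mice.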